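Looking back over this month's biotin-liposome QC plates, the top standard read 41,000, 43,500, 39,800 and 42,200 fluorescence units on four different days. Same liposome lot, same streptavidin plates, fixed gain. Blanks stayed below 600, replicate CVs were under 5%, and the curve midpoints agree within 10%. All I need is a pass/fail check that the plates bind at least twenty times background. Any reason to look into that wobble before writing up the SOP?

No, go ahead and write the SOP. Those four readings have a CV of about 4%, which is very good for a plate assay run on different days. Even your lowest signal over a blank of 600 is about 66 times background, more than three times your requirement.

Define a pass as a mean top standard at least twenty times the mean blank on the same plate, and record the gain, read settings and liposome lot. When that lot runs low, run its replacement alongside it once, so that a change in liposome brightness isn't mistaken for a change in the plates.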